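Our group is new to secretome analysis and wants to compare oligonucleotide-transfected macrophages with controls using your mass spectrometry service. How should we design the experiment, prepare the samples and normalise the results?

Use at least four independent donors or cultures, each split into untreated, reagent-only, control oligonucleotide and test oligonucleotide groups. Pilot with 1 to 2 million cells per sample, and confirm input and buffer requirements before submission.

After transfection, wash three times and collect for 6 to 8 hours in serum-free, phenol red-free medium. Measure LDH, since leakage masquerades as secretion. Spin at 300 g, then 2,000 g, and freeze at −80 °C in low-binding tubes. Concentrate on 3 kDa filters before tryptic digestion and label-free DIA in randomised order.

Normalise to cell number and a spiked protein standard, because equalising total protein hides global secretion changes. Use paired statistics with FDR correction. Keep cell pellets to distinguish production from release, and supernatant for ELISA, as mass spectrometry often misses interferons. If your oligonucleotide is G-rich, check translation with a puromycin pulse in parallel wells. Such sequences can shut down protein synthesis in monocytes while sparing CXCL10, and might in macrophages too.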